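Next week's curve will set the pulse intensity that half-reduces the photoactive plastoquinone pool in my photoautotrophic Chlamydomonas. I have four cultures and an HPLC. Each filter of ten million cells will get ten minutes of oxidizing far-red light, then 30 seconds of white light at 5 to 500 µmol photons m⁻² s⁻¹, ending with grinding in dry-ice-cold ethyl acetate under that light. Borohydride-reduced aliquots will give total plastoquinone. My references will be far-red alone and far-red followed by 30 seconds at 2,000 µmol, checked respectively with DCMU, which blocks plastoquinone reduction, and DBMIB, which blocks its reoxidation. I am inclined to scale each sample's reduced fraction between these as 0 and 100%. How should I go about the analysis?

Ethyl acetate will extract plastoquinone from the whole cell, so the photoactive thylakoid pool arrives mixed with material from plastoglobuli and other stores. The raw reduced fraction would therefore misstate the pool of interest. Those stores exchange little in 30 seconds, however, and every filter has the same pretreatment. Their contribution is a constant offset that disappears when the far-red value is subtracted, while dividing by the reference span removes their dilution of the signal.

That depends on the references being true extremes. Chlamydomonas can reduce plastoquinone from stromal donors, so far-red might leave some reduced, and downstream electron flow might prevent full reduction in strong light. But far-red keeps photosystem I draining the pool against that comparatively slow input, DCMU tests for residual photosystem II activity, and DBMIB tests whether reoxidation limits the upper value. The design already covers both ends.

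The pool turns over quickly enough that a dark transfer could erase the response. Grinding in dry-ice-cold solvent under the treatment light leaves no such interval. Some quinol could oxidize afterwards, but a similar proportional loss in samples and references cancels in the scaling. Unequal recovery between filters also cancels, because each extract supplies its own borohydride total.

Could the pulse change the system it measures? State transitions and Calvin cycle activation develop mainly over minutes, and whatever begins within 30 seconds is part of the response to the very pulse being calibrated. The same holds for shading on equally loaded filters. The hundredfold intensity range is likely to bracket the midpoint, and four cultures will show how reproducible it is.

The proposed scaling is sound, and I would proceed with good confidence. For each culture, subtract its far-red reduced fraction from each sample's, divide by the difference between its two references, and fit a monotonic curve against log intensity. Read off the 50% crossing and report its mean and spread across the four cultures.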